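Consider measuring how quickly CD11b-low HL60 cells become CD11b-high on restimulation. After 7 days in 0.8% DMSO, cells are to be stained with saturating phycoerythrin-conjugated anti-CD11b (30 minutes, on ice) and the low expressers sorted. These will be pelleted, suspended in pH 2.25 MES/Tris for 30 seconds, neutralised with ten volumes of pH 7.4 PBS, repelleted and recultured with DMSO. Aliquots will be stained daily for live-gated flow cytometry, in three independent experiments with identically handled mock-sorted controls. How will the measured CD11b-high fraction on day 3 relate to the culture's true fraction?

Your final number depends on both the label and the cells reaching the cytometer representatively, so I would follow each from the sort.

The sorting antibody can be stripped, remain on the surface or be internalised. Staining on ice limits uptake, and pH 2.25 should release most surface antibody and disrupt phycoerythrin fluorescence. Any survivor then faces three days of dissociation, degradation and dilution by division. To create false positives, it would have to lift cells across the high gate, yet these cells fell below that gate when saturated with the same antibody. Nor should it hide much antigen, because newly expressed CD11b is free to bind your fresh stain.

The cells could be killed by the acid or lost during pelleting. However, thirty seconds is brief, and MES/Tris has little buffering capacity at that pH, so ten volumes of PBS should bring it close to neutral. Cells lost at this stage leave both the culture and your measurement, while lingering dead cells fall outside the live gate. Handling might move some stored CD11b to the surface, but that response is rapid, should largely subside by day 3, and would also be tested by your mock-sorted controls.

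Finally, maturing cells could be left behind when you take an aliquot. That would require substantial, selective sticking to the flask, whereas DMSO drives HL60 towards granulocyte-like cells that remain mostly in suspension. Death of mature cells and division of immature ones can change the population, but those are real changes in its composition, which your sample will reflect.

The measured day 3 CD11b-high fraction should therefore closely match the true fraction among living cells in the culture, within ordinary staining and gating error. Your procedure is sound for that measurement as it stands.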